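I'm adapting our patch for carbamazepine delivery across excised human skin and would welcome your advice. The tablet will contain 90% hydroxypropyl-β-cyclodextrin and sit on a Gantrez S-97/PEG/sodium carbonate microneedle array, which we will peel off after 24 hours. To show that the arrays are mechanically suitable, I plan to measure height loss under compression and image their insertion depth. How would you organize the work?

Start with PVA/PVP crosslinked with citric acid. Your Gantrez formulation passes dry tests and survives under glucose, but loses tips after a day beneath olanzapine tablets containing around 80% or more of that cyclodextrin. PVA/PVP stays whole.

That is established in excised pig skin, so verify your own combination. Mount about five arrays with carbamazepine tablets and five with glucose in your skin over 37 °C buffer. After 24 hours, peel them identically and inspect needles and skin microscopically for breaks and fragments. Proceed if the tablet dissolves and every needle is complete.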